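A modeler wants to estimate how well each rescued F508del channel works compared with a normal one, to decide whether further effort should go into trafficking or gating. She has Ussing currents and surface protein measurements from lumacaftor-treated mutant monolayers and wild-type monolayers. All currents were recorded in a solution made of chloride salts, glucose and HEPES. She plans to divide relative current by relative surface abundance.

Begin with the origin of the signal. CFTR current is approximately I = N × P × i, where N counts surface channels, P is open probability and i is the current through one open channel. At equal driving force, her estimate of relative activity per channel is

A = [I(corrected)/I(wild-type)] / [N(corrected)/N(wild-type)].

Her solution contains no phosphate. Let f = I(with phosphate)/I(without) for each cell type. Each recorded current is its phosphate-containing value divided by f, so for the same surface measurements,

A(without) = A(with) × f(wild-type)/f(corrected).

The buffer cancels only if the two factors agree. They do not: f is near one for wild-type but roughly 2.5 to 4 for lumacaftor-rescued F508del. Her estimate could therefore be severalfold too low, exaggerating the apparent gating defect. Phosphate probably aids opening through sodium-coupled uptake, although the evidence is sparse and that mechanism is unproven.

The procedure follows from this inequality.

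1. Obtain A(with) directly by recording with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ on both sides. Offset their 4.9 mM potassium by lowering KCl. Combine separate calcium and phosphate stocks during final mixing, titrate to pH 7.4 at 37°C, and reject cloudy solution.
2. Preserve the apical sodium that the enhancement depends on. Substitute sodium gluconate for NaCl to create gradients, and use amiloride in airway cells.
3. Define I by CFTRinh-172 block in corrected, vehicle and wild-type monolayers bathed identically. Present 100 × I(corrected)/I(wild-type) with the vehicle result, then compute A.
4. Determine both f values from matched inserts, keeping potassium, chloride and pH fixed.
5. For a faster indication, expose a phosphate-free insert to pH-matched apical phosphate for about ten minutes. Count only inhibitor-sensitive gain, since phosphate transport can also move charge.

Because f is not a universal constant, her existing estimate must be labeled as phosphate-free and replaced by measurement.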